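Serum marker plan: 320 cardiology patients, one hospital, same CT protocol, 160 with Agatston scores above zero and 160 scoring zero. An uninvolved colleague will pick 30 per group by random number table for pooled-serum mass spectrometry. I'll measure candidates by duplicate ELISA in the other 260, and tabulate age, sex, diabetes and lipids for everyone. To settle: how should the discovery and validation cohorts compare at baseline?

I'll begin with how the numbers divide. Taking 30 from each group of 160 leaves 130 per group, so both cohorts are exactly half calcified. They share a hospital and CT protocol, and the random draw gives neither clinical judgement nor recruitment order a way to influence who goes where.

Could the 60 still be unrepresentative enough to steer discovery towards the wrong markers? For 60 against 260, the standard error of a difference in means is about 0.14 standard deviations. If age has a spread of roughly ten years, that is about 1.4 years, and for LDL cholesterol with a spread of roughly 0.9 mmol/L, it is about 0.13 mmol/L. For sex, or diabetes affecting perhaps a quarter of patients, it is roughly six to seven percentage points.

To make discovery a materially different population, I would want something like half a standard deviation, such as five years of age. That is about three and a half standard errors, which is very unlikely from this draw. Patients with calcification may well be older and more often male or diabetic than those scoring zero, but that contrast should appear in both cohorts and won't separate one from the other.

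I therefore expect the discovery and validation cohorts to be similar at baseline, differing only by chance. As rough bounds, mean ages should fall within three years, sex and diabetes proportions within 12 to 14 percentage points, and mean lipids within 0.3 standard deviations, with most gaps smaller. I would tabulate them overall and by calcification status with standardised differences, and go ahead with the split as planned. An isolated P value below 0.05 would not mean that the random selection had failed.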